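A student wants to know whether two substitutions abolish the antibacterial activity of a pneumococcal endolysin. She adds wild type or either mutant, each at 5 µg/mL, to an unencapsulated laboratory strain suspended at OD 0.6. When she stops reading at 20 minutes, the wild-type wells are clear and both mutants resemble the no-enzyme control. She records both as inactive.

**Question 1. What do her observations actually support?**

They show only that neither mutant caused lysis within 20 minutes at 5 µg/mL. A damaged endolysin can spend upward of an hour in a lag, then burst cells rapidly and reach roughly wild-type killing.

**Question 2. How should she repeat the experiment?**

Above all, she should watch for no less than three hours, and longer if turbidity is still dropping, since that duration rests on limited evidence. Doses should stay equal and the control should run throughout. Viable counts at about one and three hours, each against a control of the same age, will separate late killing from lost activity.

**Question 3. If a mutant eventually clears its wells, is it equivalent to wild type?**

It need not be, because an endpoint conceals kinetic defects. She should fit the control-corrected readings to A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], with starting level A1, final level A2, midpoint t0 and width τ. The lag, t0 − 2τ, tells her when lysis gets going. The maximal rate, (A1 − A2)/(4τ), tells her how fast it then proceeds. Both belong beside the wild-type values.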